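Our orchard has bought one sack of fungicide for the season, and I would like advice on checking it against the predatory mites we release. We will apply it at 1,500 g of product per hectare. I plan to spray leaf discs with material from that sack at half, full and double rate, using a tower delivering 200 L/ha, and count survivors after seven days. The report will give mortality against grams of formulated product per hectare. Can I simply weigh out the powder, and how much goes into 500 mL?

Yes, weigh it out as planned. Chemical assay becomes important when results are stated per amount of active ingredient, since an inaccurate label then biases every calculated dose. Your rates are in grams of product, and the orchard will be treated from the same sack. The declared content never enters your calculation, and the balance measures exactly the quantity you will report.

1. Calculate powder mass as product rate (g/ha) × batch volume (L) ÷ deposit (L/ha). For 500 mL, you need 1.875 g at half rate, 3.75 g at full rate and 7.50 g at double rate.
2. Mix the powder before sampling it, and keep each suspension stirred.
3. Spray water controls first, then work upwards through the rates, with several replicate leaf discs for each.
4. Make your routine deposit checks by weighing a sprayed blank disc, expecting about 2 mg/cm².
5. Compare survival at seven days with the controls and give confidence intervals.

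Record the product name and lot number, and state your conclusion for that material.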